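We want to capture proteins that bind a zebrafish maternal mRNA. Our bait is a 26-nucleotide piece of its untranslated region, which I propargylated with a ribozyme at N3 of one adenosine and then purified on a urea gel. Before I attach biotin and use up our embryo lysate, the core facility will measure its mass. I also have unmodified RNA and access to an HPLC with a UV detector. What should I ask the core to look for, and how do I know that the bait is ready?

Ask them to look for your unmodified RNA plus 28.03 Da. The usual propargyl increment is 38.02 Da, but using it here could make you discard good bait.

The difference comes from your purification. Once N3 is alkylated, water can attack C2 and open the six-membered ring, giving a formamide at +56.03 Da. During a denaturing gel workup, the propargyl adduct continues to a stable aminoimidazole by losing that formyl group. Expect essentially all of it to end up there. This expectation is specific to propargyl, so any N3-methyl or N3-allyl control baits may contain all three states.

Begin by setting up a small fresh reaction, and send it crude with your purified bait and unmodified RNA. Give the core all three shifts. Finding +38 Da in the crude sample and +28 Da in the bait points to ring opening and deformylation, even if their software suggests dimethylation or formylation.

Then test a little bait in a copper-catalysed click reaction with biotin azide, and run it beside unclicked RNA. The aminoimidazole keeps a reactive alkyne, so you should see a slower band. With that shift and the mass pattern, you can biotinylate the rest.

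Should either check be ambiguous, request positive-mode LC-MS of a nucleoside digest. The deformylated product is at m/z 296.13, the formamide at 324.13 and the intact adduct at 306.12. Any lasting 306.12 peak should be compared by retention time with the stable N1, N6 and 2′-O isomers. Your own HPLC is a poor substitute, because the product seems to absorb little at 260 nm and may elute with guanosine.

This pathway has been inferred in short RNAs, without establishing its speed or which part of purification drives it. If you switch to spin columns, let the spectrum tell you which form you have.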